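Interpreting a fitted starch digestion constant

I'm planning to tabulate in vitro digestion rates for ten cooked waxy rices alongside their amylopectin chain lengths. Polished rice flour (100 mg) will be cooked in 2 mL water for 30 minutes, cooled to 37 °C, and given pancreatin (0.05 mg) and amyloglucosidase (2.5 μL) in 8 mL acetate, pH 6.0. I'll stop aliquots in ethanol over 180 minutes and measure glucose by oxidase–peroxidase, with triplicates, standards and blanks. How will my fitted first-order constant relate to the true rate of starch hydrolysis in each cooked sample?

You are digesting flour, so each tube holds roughly 7–9 mg of protein alongside the starch, and protein can hinder enzyme access. To distort your comparison, it would have to remain a barrier after cooking and do so unequally among varieties. That is unlikely here. Milling has broken up much of the grain structure, and rice protein sits mostly in discrete bodies that do not form a gluten-like network. Thirty minutes of cooking in twenty parts water also swells and disperses waxy granules extensively, leaving the starch well exposed.

Your fitted constant should therefore be a good measure of how fast each cooked sample's starch is hydrolysed to glucose under these conditions. Amylase cuts the chains, amyloglucosidase releases the glucose, and ethanol stops both at each time point. Multiply blank-corrected glucose by 0.9 to obtain starch equivalents, then fit C(t) = C∞(1 − exp(−kt)). The absolute value of k belongs to your enzyme doses, pH and temperature, but these are shared by all ten rices, so you can reasonably tabulate it against chain length.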